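Pigment appears in thin fungal growth facing a bacterial colony across agar. In thick growth it is barely visible, possibly because more cells share the bacterium's inducer. The signal can then seem unable to act at a distance.

On a test strip that captures and detects with the same antibody, extra detector can weaken the line. It probably claims the target's binding sites first, leaving few for capture. Both cases suggest too many claimants for one resource.

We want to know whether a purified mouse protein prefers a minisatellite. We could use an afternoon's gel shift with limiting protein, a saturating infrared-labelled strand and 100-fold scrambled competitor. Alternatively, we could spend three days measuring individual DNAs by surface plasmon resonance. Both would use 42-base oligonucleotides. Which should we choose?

| | Fungus | Strip | Gel |
|---|---|---|---|
| Resource | Inducer | Target sites | Protein |
| Added claimant | More cells | Detector | Scrambled DNA |
| What fades | Pigment | Line | Shift |

The gel could hide a real preference, because a competitor binding tenfold more weakly still removes about 90% of the band.

Choose the second route. A strongly selective protein can lose its shift, and using less competitor would not reveal whether it favours the unlabelled strand. Measure both strands, the duplex and matched scrambles at about 60 response units each, starting with 50 to 800 nM protein. Reserve "nonspecific" for similar affinities across that panel.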